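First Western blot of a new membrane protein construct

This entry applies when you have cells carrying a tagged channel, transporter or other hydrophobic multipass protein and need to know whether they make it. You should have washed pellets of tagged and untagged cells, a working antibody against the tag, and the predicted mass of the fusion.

1. Treat the pellets with DNase I before adding SDS, because unheated lysates remain stringy.
2. Mix 1:1 with room-temperature 2× Laemmli buffer (final 2% SDS, 5% β-mercaptoethanol).
3. **Divide before warming, and hold one tube at room temperature and one at 37°C for about 45 minutes.** Simply avoiding boiling is insufficient, since even 37°C can make one protein undetectable while other multipass proteins blot well. If limited to one tube, use room temperature.
4. Run equal amounts beside matching untagged controls, and take a long exposure to catch faint bands.
5. Keep the condition with the clearest specific band. Decide for each protein, because evidence is limited and cooler may not always be better.
6. Allow for bands about 20–25% below predicted mass, as membrane proteins can migrate fast.
7. Never report "not expressed" from warmed material alone. Repeat at room temperature with a new pellet, because the suspected aggregation may be permanent.
8. Only if that fails, try immunofluorescence, different extraction or transfer, and construct and transcript checks.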